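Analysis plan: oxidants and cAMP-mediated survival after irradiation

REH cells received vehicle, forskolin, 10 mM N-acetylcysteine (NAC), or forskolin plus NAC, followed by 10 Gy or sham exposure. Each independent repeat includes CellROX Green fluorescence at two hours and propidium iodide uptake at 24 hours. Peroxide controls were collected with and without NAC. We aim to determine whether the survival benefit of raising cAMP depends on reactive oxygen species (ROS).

NAC confounds this kind of assay when it is paired with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, because those combinations kill B-cell precursor leukemia cells without irradiation. The agonist here is forskolin, which does not share that interaction. We will therefore analyze the NAC arms as an ordinary scavenger experiment.

1. We will exclude debris, apply consistent gates, and define viability as the fraction of cells excluding propidium iodide.
2. We will tabulate the four sham groups, which supply the denominators. As routine quality control, we will confirm that the combined treatment is about as well tolerated as its components.
3. We will check that peroxide raises CellROX fluorescence and that NAC reduces it. We will then verify that NAC lowers the signal in irradiated, forskolin-treated cells. Without that reduction, unchanged protection would be uninformative.
4. For each treatment within each repeat, we will calculate radiation-specific killing as K = 1 − (irradiated viability / matched sham viability). Raw death percentages would mix baseline losses with the effect of radiation.
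5. We will calculate protection as K(vehicle) − K(forskolin), and protection under scavenging as K(NAC) − K(forskolin plus NAC).
6. We will report the difference between these two quantities with a confidence interval, using independent repeats as the unit of analysis.

A fall in both ROS and protection will be read as support for ROS dependence, to be confirmed with a second compatible scavenger. A partial fall will indicate a partial contribution. Preserved protection despite reduced ROS will count against dependence.

Conclusions will apply to forskolin in these cells. Forskolin induces more ROS than 8-CPT-cAMP, so the finding may not extend to that analog.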